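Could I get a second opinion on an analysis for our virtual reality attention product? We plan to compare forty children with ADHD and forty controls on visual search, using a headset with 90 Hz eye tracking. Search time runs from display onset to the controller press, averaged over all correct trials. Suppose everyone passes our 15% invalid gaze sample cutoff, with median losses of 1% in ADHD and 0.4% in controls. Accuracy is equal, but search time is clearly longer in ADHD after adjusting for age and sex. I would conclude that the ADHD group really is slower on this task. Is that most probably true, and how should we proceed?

The ADHD group loses more gaze samples, so I first wonder whether tracking quality could manufacture the difference. It could distort fixation counts or durations, because brief gaps can split one fixation into several. Here, though, the clock starts at display onset and stops at a controller press. As described, neither event depends on the tracker, and all correct trials count, so neither missing samples nor the 90 Hz rate should alter the measured time.

Could the missing samples represent time when the children cannot see the display? Even if all were eye closures, the medians differ by 0.6 percentage points, or about 12 milliseconds in a two-second search. That is too little to explain a clear slowing. A few children could sit much nearer the 15% cutoff, but the typical loss is tiny, and since everyone passes, exclusion has not reshaped either group.

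Restricting the analysis to correct trials could bias things if one group failed more of the difficult searches. Equal accuracy makes that unlikely, and gives no sign that controls gain speed by guessing. Age and sex are already accounted for.

That leaves the averaging. Children with ADHD often produce more occasional very slow responses, which raise a mean even when their typical response is similar. Those responses are still real time spent completing the task. They would matter for a claim about visual processing speed, as would decision and motor time, but the proposed conclusion is only about task performance.

I am fairly confident that the ADHD group really is slower on this task. I would go ahead with the planned analysis, treating each child as the independent unit, and report the adjusted difference in time to a correct response with its confidence interval.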